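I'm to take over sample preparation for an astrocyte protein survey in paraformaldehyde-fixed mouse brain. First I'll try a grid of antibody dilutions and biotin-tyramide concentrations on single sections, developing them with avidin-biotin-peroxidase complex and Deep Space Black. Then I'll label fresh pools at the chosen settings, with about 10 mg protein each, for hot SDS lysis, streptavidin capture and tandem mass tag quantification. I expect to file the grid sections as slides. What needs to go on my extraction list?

These measurements begin when antibody-bound peroxidase deposits biotin on nearby proteins. The antibody dilution and tyramide concentration affect how much is deposited and how much of it is background. Streptavidin then collects whatever was tagged, so my samples count as replicates only if I label them alike.

I would think twice about filing stained tissue if it were a full pool labeled in the same way as the others. Such a pool should give a profile similar to unstained tissue after hot SDS lysis, and leaving it out could cost me a replicate.

My grid is a different matter. Its single sections are labeled separately, at varying concentrations, solely to help me choose settings. They would not be replicates even if I never stained them.

So I'll mount the grid, pick the settings that show clear astrocytes with little background, and file the slides. My extraction list will contain the fresh pools and their no-primary controls, with one randomized channel for each.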